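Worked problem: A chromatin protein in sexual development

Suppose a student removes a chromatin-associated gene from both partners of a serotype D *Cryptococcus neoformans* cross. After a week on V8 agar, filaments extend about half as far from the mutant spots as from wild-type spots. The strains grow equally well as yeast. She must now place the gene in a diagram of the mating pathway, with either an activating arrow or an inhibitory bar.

She cannot yet draw either symbol. Removing an inhibitor can bring filamentation forward to around 8 hours while leaving a reduced fringe days later, so her photographs could suggest exactly the wrong one.

She should first find a dilution at which evenly mixed partners, tilted across a thin V8 film on a slide, settle apart and still filament in wild type. She then prepares both crosses at that density and incubates them at 26°C, equally lit and protected from drying.

The crucial observation comes at about 8–9 hours, while wild type is nearly bare. She photographs central fields at 100–200×, returns at 18 and 44 hours, and calculates filaments per microcolony from equally crowded fields, excluding the margins.

If the mutant leads in both timing and interior count, she draws the bar. If it trails in both, the arrow is justified. An overexpression strain should shift the other way.

How often fringes mislead is unknown, and reports conflict. Anyone following her approach should include conventional spots to see whether the discrepancy occurs locally.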